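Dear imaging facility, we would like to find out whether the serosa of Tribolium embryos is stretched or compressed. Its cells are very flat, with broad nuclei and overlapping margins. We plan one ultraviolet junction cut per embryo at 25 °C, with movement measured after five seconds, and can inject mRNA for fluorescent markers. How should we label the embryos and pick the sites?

Earlier wounds often confound such work, but one cut per embryo avoids that.

What concerns us is how little room separates your target from everything else. In a thin specimen, a shot can injure neighbouring structures too, and if these are invisible, the target gets credit for the whole response.

Here the likely bystander is a nucleus. In the fly amnioserosa, which generally moves inward after cutting, nuclear hits correlate with outward movement, by an unknown mechanism. We can only suspect this in a beetle, but it would make you overstate tension.

Please label nuclei and junctions in different colours, since a membrane marker won't show nuclear damage directly. We will measure the damaged zone in pilot cuts, take a stack before each shot, and keep that zone clear of all nuclei. Afterwards we will reimage them and score hits blind to movement. Let's also place some cuts deliberately over nuclei, reported separately. If the serosa is tensed, it should open even when nuclei are spared.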